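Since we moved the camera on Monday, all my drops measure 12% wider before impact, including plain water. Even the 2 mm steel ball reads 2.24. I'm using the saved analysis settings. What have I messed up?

Your saved settings almost certainly still contain the old pixel calibration. Moving the camera changed the magnification, so everything covers 12% more pixels. The steel ball growing by the same amount as the drops points straight to scale.

Lock the camera position, zoom and focus, then image a ruler or graticule exactly in the plane where the drops fall. Enter the new scale, save it as a dated preset, and check that the ball reads 2.00 mm both horizontally and vertically. The new mm per pixel value should be about 0.893 times the old one.

Your data since Monday are recoverable, provided the camera hasn't moved again. Reanalyse with the new scale, or divide lengths and speeds by 1.12 and recalculate volumes and Weber numbers. Spreading factors are unaffected if both diameters came from the same view, because the error cancels.

Take a frame of the ball at the start of each session, so every dataset carries its own scale check.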